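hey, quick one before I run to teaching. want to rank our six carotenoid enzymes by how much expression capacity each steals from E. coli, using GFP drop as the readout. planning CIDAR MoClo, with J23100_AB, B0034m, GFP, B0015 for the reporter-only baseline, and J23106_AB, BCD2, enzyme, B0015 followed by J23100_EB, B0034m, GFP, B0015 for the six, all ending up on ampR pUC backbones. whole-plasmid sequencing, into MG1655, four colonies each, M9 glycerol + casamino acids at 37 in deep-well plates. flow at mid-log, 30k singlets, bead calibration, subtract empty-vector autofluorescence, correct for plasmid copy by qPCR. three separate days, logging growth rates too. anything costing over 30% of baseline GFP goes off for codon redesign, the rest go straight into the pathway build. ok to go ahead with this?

Most of the obvious complications look covered. Copy number on pUC can shift with burden, but you are measuring it, and the growth rates will help you interpret changes in GFP dilution. BCD2 reduces differences in translation initiation between enzymes. Pigment interference is unlikely because single enzymes should not complete a coloured pathway in MG1655. The repeated B0015 could recombine in this host and delete the reporter, but that should be uncommon over short cultures and would show up as a dark population in flow.

The comparison with the baseline worries me more. Your reporter-only construct uses J23100_AB next to vector sequence, whereas all six test constructs use J23100_EB just after another transcription unit. Those parts share a core promoter, but J23100 begins essentially at its −35 box, so the fusion site and neighbouring DNA sit where RNA polymerase makes upstream contacts. Changing that sequence can change promoter strength with no burden involved. Transcription from the first unit could add effects through local supercoiling or slight terminator read-through. Sequencing, beads and qPCR would all look fine despite such an offset.

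Because the six share the same reporter context, their order should largely survive. The 30% cutoff is much more exposed. As a purely illustrative example, if the second position gave 25% less GFP by itself, an enzyme costing only 10% would appear to cost about 33% and go for needless redesign. An offset in the other direction would let costly enzymes into your pathway. I cannot predict its size or direction from the part names.

I would make one change before going ahead: build the baseline in the same two-unit layout and backbone, with J23106_AB, BCD2, a very short neutral reading frame and B0015, followed by the identical J23100_EB reporter. Calculate the 30% against that. I am sure the current baseline is unmatched and moderately concerned that it would change your calls, which makes one extra assembly worthwhile. The rest can stay.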